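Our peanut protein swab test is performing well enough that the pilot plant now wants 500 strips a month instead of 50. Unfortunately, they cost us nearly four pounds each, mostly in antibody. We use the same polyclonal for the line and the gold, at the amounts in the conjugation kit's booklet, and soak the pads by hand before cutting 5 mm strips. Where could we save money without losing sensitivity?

I'd start with the antibody on the gold, since kit booklets tend to be generous, and with the pad soaking, which wastes conjugate. First tally the micrograms per strip, including leftovers. A 1 mg/mL line at 1 µL/cm uses only 0.5 µg per strip, so if antibody costs pounds, look for waste or a high purchase price.

Make small conjugate batches at a quarter, half and three quarters of the current loading. Take the lowest that stays stable and matches today's sensitivity, then try 25 to 50% less conjugate per strip. Replace soaking with a measured dose, either sprayed or pipetted evenly in just the volume the pad absorbs. Trim the line concentration last, trying 0.5 and 0.75 mg/mL if you now use 1, because that often costs sensitivity.

Cutting at 4 mm saves another 20% at the same loading per centimetre, provided your holders fit. Going to 3 mm saves 40%, but needs very clean cutting.

Ask for a bulk quote on a year's supply from one antibody lot, which also spares you revalidating each new polyclonal batch. Make strips monthly or quarterly to reduce priming losses, and store them in foil with desiccant.

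Before switching, compare about 20 old and new strips near your detection limit, plus blanks, real surface swabs and a heavy peanut load, since less antibody can bring on the hook effect sooner.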